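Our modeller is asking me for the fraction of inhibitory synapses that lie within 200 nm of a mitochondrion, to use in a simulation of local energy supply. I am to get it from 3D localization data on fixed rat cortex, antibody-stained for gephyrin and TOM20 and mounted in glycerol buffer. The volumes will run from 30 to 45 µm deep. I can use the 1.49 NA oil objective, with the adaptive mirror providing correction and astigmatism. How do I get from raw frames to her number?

Her fraction rests on 3D distances, and those rest on z. Two structures that overlap from above could fall on either side of 200 nm depending on their heights, so a sharp projection won't reassure me.

If I simply corrected aberrations and reused the coverslip astigmatism, I would lose z encoding this far into the slice. The near index match doesn't prevent that. Spots would be too round, and I couldn't assemble the planes into the volume in which I need to search for neighbours. A calibration taken down there would address bias only.

So the work starts before there are any raw frames. I'll simulate the point spread function for our optics and buffer at each plane's depth. Then I'll find the amplitude that makes width difference vary with z as it does near the coverslip. During recording, the mirror will carry its correction plus that amplitude, growing as I descend.

From the stitched volumes, I'll measure each gephyrin cluster's distance to the nearest mitochondrial surface and send her the fraction under 200 nm.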